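What else happens to a protein while it is being made? In lysate from red blood cell precursors, resident enzymes can add phosphates to it. Transferred to frog egg extract, it then reaches a protected, highly phosphorylated form early, and its degradation is underestimated. Removing the phosphates beforehand exposes the bias.

Any production system containing active enzymes may deliver a different molecule from the one ordered.

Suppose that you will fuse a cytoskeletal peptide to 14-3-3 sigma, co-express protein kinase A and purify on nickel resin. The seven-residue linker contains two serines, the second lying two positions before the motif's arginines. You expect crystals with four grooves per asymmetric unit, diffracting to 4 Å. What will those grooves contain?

This construct also matures beside an enzyme that has several sites to choose from, so unplanned forms may accompany the planned one. Our kinase stands in for the lysate's enzymes, and the risk is mistaking phosphorylated linker for the peptide. Stripping phosphates won't help here, because the wanted one would go too.

Expect the intended motif, provisionally. The kinase can apparently also phosphorylate a serine upstream of arginines, and that stretch can bind backwards, although the supporting evidence is limited. Decide for each groove as follows.

1. Calculate maps before adding peptide.
2. Find every nearby conserved C-terminal tryptophan, including those of symmetry mates.
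3. Trace and count residues to the phosphate. A continuous path too short for the motif indicates a linker site.
4. Refine each feasible candidate in both directions, and report ties as ambiguous.
5. Replace linker serines with glycine or alanine and compare the density. Exclude serine and threonine from future linkers.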